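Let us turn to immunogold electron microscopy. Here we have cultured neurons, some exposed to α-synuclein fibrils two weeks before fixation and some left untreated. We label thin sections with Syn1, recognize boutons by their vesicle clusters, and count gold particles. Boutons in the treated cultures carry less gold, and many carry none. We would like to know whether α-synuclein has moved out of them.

Even at this resolution, gold marks only the sites an antibody can reach. Syn1's site, residues 91–99, may become buried as the protein aggregates. Label neighboring sections with an antibody to the far C-terminus, and average background-corrected gold density per culture. For each antibody, calculate 100 × (1 − treated density / untreated density). Two declines support real loss. Trust these densities over tallies of unlabeled boutons, which can make partial loss look complete. If Syn1 falls further, masking is possible, though unproven, and you cannot call those boutons empty.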